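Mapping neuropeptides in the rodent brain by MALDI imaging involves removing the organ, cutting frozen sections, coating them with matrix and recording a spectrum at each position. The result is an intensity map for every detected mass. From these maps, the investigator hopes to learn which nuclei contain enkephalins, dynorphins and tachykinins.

The decisive step comes before freezing. Even a brain snap-frozen one minute after decapitation loses labile peptides, because its peptidases are only paused and probably act again when sections thaw. Destroy their activity by starting conductive heating of the whole fresh brain at 95 °C within that first minute. Once the stabilizer has heated the core, freeze the tissue. Many intact peptides then give around two- to sixfold stronger signals, and otherwise undetected ones, such as nociceptin, can emerge. Heating causes minor structural damage, but images at 150 µm remain usable.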